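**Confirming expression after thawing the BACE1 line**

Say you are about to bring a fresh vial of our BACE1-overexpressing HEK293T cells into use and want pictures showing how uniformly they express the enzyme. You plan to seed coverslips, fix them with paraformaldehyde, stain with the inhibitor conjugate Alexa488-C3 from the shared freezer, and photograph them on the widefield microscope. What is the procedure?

Follow the ordinary fixed-cell stain. The dye on C3 does affect binding, and staining fails when the Alexa647 version is put on cells that are already fixed. The freezer stock carries Alexa488, which gives a potent probe that stains both live and fixed cells, so the plan stands.

1. Fix the coverslips in 4% paraformaldehyde for 15 minutes to preserve the cells.
2. Wash three times with PBS to clear the fixative. Pipette against the wall of the well, because HEK293T cells lift easily.
3. Add 100 nM Alexa488-C3 for 15 minutes at room temperature, which is the standard starting condition for fixed cells. Cover the dish to protect the dye from light.
4. Rinse away free probe so that it does not raise the background.
5. Take green and transmitted-light images of several fields at constant settings, so that dim cells are counted and brightness can be compared.

Enter the fraction of stained cells in the culture log and file the pictures under the vial number.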